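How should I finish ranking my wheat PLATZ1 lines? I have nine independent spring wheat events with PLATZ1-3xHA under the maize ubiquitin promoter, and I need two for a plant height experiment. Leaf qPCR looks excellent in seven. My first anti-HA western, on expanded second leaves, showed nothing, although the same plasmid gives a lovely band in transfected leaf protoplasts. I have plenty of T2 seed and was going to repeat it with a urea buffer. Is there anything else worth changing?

The usual move is to extract more leaf in a harsher buffer, but that cannot recover protein destroyed before harvest, and neither can inhibitors in the tube. PLATZ1 can be undetectable in expanded leaves despite abundant transcript, apparently because the proteasome removes it. Transfected protoplasts probably give a band because of their high plasmid dose, so they do not show that leaves are suitable.

The change that matters most is the tissue.

1. Sample where the native gene is most active. For another gene, you would consult expression data or run qPCR across wild-type organs. For PLATZ1, peel off the leaves at about the four-leaf stage (Waddington 3) and take the apex with the unelongated nodes below it. Stems just starting to elongate, nodes included, also work.
2. Raise extra transgene-positive siblings, since dissection destroys the shoot.
3. Run a pilot with these tissues beside leaves, matching nontransgenic samples and your transfected protoplasts. Look near 32 kDa.
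4. Where there is RNA but no band, make leaf protoplasts from the stable line. Give the living cells 50 µM MG132 or DMSO alone, and extract at zero, two and four hours. A band that emerges only with MG132 points to proteasomal turnover.
5. Rank all nine events at one stage in the tissue that worked. Drop none just for an empty leaf lane.
6. Before the height experiment, test function by complementing a mutant or comparing with an untagged construct. A C-terminal triple HA tag appears to weaken PLATZ1, and untagged overexpression can leave plants largely sterile.

The support for this tissue difference is limited and qualitative. It gives no degradation rates and leaves open whether very young leaves would serve or whether stronger bands mean stronger phenotypes. You can add young leaves to your pilot and record height alongside band intensity to check.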